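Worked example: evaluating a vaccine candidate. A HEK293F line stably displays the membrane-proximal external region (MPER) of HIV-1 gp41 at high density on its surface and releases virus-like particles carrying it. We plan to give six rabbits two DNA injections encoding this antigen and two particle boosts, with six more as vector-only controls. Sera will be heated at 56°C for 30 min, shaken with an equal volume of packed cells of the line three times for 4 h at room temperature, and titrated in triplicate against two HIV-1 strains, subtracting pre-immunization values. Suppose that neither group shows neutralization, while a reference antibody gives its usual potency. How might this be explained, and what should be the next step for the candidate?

The assay responds to whatever inhibitory antibody remains in the serum when it meets the virus, so I need to ask what survives preparation. IgG tolerates 56°C for 30 minutes well. The absorption presumably aims to remove antibodies against human cell components, which the particles will elicit and which can distort neutralization assays.

But these packed cells are the line that displays MPER at high density. Three long incubations with an equal volume of them amount to an affinity depletion of the very antibodies I want. Those that recognize membrane-embedded MPER, the best candidates for neutralization, should be removed especially well, and I would expect most to leave with the pellets.

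Could lipid binding also remove them? Some MPER antibodies do bind membranes, but generally much more weakly than they bind their epitope, so I regard that as a minor loss beside specific capture.

If the vaccine induced nothing useful, I would see two negative groups. If it worked, I would probably see the same. The reference antibody, assuming it was added directly, validates only the neutralization assay, and subtracting pre-immunization values restores nothing.

I would therefore treat the result as uninformative, with depletion a likely cause of any missed activity, although the vaccine may also have failed. Before changing or dropping the candidate, I would retest retained sera absorbed with parental HEK293F cells lacking MPER, alongside unabsorbed serum or purified IgG and an unrelated-envelope control virus. I would also measure MPER binding before and after absorption, and pass reference-spiked serum through both absorptions to check recovery.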